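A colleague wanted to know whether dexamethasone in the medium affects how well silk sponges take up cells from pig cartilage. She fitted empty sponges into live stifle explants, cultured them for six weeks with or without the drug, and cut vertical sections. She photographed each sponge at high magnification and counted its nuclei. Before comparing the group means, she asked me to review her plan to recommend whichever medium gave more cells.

Her photographs leave out the likely source of the cells. Cartilage can shed its surface in prolonged culture, apparently freeing chondrocytes that spread onto an implant. If dexamethasone slows that breakdown, her plan could reject it for preserving the tissue.

I advised her to reread the same sections blind and grade the full articular surface. Smooth cartilage earns 0, loss of the thin lamina splendens 1, moderate superficial erosion 2, and total surface loss 3. Freshly fixed explants will reveal handling damage.

She should then plot one count per explant against its grade, keeping surface and interior cells apart, and report the treatment difference both overall and within similar grades. Crowded sponges beside worn cartilage point to release. Sparse sponges beside smooth cartilage point to protection. A gain in cells with no added wear is better evidence of recruitment, although proliferation remains possible.

Matching grades is an unvalidated check, and it fails if the groups hardly overlap. Reports from other labs are also mixed, so she should see whether the association holds across several pigs.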